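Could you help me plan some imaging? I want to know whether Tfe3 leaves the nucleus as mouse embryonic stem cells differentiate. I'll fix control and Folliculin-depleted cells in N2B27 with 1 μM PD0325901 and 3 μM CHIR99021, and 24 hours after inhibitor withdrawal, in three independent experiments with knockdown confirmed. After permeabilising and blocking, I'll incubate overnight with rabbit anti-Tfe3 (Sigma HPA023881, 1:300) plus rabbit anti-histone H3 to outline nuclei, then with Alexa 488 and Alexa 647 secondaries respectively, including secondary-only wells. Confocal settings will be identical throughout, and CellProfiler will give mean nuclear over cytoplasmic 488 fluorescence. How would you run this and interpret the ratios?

The natural reading would be that a high nuclear to cytoplasmic 488 ratio in 2i, falling after withdrawal, shows Tfe3 leaving the nucleus, and that a ratio staying high after Folliculin depletion shows that exit needs Folliculin.

Off-target binding by the Tfe3 antibody could blur this, although a steady background would mostly compress the differences and would be unlikely to mimic a Folliculin-dependent shift. A Tfe3 knockdown well would check it. What really undoes the reading is that both primaries are rabbit. Each anti-rabbit secondary will bind both, so Alexa 488 will label histone H3 as well as Tfe3, and so will Alexa 647.

H3 is very abundant and stays nuclear. Nuclei will therefore probably remain bright at 488 even when Tfe3 has left, and any change in ratio could partly reflect H3 accessibility during differentiation. Cytoplasmic Tfe3 will also appear in the channel you use to outline nuclei. Your secondary-only wells will look clean because they contain neither primary, and identical confocal settings cannot separate two targets carrying the same dye.

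I would drop anti-H3 and outline nuclei with DAPI, or use a mouse anti-H3 with cross-adsorbed secondaries. Set the 488 gain so that the brightest sample is unsaturated, image through the middle of the nuclei, and measure background-subtracted intensity in each nucleus and a narrow surrounding ring. Exclude neighbouring nuclei from that ring, since 2i colonies are tightly packed. Summarise cells within each experiment and compare conditions using the three experiments as replicates.

With that change, expect the control ratio to fall by 24 hours and the Folliculin-depleted cells to retain more nuclear Tfe3. With two rabbit primaries mixed together, the ratios cannot tell you whether Tfe3 has left.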